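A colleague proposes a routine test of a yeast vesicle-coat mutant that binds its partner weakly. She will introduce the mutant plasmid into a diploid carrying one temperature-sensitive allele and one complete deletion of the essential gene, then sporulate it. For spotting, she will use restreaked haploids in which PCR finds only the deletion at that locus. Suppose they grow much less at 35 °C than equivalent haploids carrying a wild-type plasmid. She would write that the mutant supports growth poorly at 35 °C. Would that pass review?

It would. The concern a reviewer might raise applies when a plasmid-borne mutant shares the cell with a temperature-sensitive version of the same protein. On the limited evidence available, a weak binder can then seem more impaired than it does after the resident protein is depleted. The inactivated protein might tie up the partner, or the mutant might be sensitive to heat. Where a protein assembles with itself, the resident version can also make a faulty mutant pass. Experience differs from lab to lab, so anyone using that arrangement should recheck important mutants without the resident protein.

Her temperature-sensitive allele, however, is left behind in the cross. The haploids she scores inherit the deletion, and growth through restreaking dilutes away any protein carried over in the spore. Their only source of this coat protein is the plasmid. A promoter shut-off would have no chromosomal gene to act on.

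She should finish the experiment in the ordinary way.

1. She should keep several independent, genotyped haploids for each plasmid, so that a chance difference between spores does not decide the result.
2. She should grow them in the same medium to the same growth phase and equalise their densities.
3. She should spot serial dilutions of mutant and wild type on the same plate and incubate it at 35 °C. An empty-vector haploid with this deletion cannot be included, because it would be dead.
4. She should photograph the spots at the same time and confirm that the difference holds across the isolates.

A cooler plate would show whether the defect depends on heat, which would matter if she wanted to make a broader claim. Her sentence is confined to 35 °C and does not assert that weak binding causes the defect. If the isolates agree, accept it as written.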